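A treatment that opens up a sample can also remove its weakly held parts, which then seem never to have been there. Our microscopy users meet this in Toxoplasma cysts. Mild detergent, kept in every buffer to admit antibodies, can extract a protein from the rim of older cysts, so that it appears to move inward with age. A brief detergent pulse leaves it in place.

Our protein users face something similar when they pull the export receptor Crm1 out of yeast extract. A standard buffer can yield none of its ribosome precursor cargo, while another recipe recovers it. The reason is unknown, but in both cases the preparation creates an absence that passes for biology.

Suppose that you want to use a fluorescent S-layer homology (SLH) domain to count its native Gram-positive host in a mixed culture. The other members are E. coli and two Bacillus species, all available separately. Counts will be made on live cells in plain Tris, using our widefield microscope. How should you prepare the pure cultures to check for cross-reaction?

Any step chosen to improve access could alter the surface that you are testing. The obvious candidate, EDTA, acts on bacteria much as detergent does on cysts: it opens the envelope, but releases lipopolysaccharide and disrupts S-layers. A companion species could look dark in your check, then light up in the untreated mixture and inflate the count.

An SLH domain can indeed label intact E. coli and fail to do so in EDTA, probably through ligand loss. Missing cargo warns you of a bad Crm1 buffer, but the native host may give no such warning, because it can stay bright.

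We therefore advise testing every species untreated, including expected negatives. Split washed exponential-phase cells, and incubate with about 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, for one hour at 37°C, with and without 10 mM EDTA. Wash twice, and judge cross-reaction from the untreated cells.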